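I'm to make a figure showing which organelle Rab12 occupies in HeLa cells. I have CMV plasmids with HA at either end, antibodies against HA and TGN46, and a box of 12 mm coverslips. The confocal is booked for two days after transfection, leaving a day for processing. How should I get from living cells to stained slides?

The thing to think about is that I want one population of a molecule that will exist as two, with plenty of it off the membrane. Anything that preserves the whole cell preserves both, and the dispersed one can swamp the localized one. Order matters, too, because whatever I crosslink I can't rinse out later.

So if I reach for fixative first, cytosolic Rab12 may blanket the Golgi, and my figure would suggest no organelle at all. Neither plasmid escapes this. I'll pick the N-terminal tag to keep the prenylation end clear, and deal with the haze by extracting first. Since other labs get varying results, I'll also fix one coverslip directly to see whether extraction helps here.

I need cold buffer with 110 mM potassium acetate, 20 mM HEPES at pH 7.2 and 2 mM magnesium acetate, plus a 5× batch. The day after transfection, I'll gently wash twice, apply 40 µg/mL digitonin in 1× for 5 minutes on ice, and wash once. Then come 5 minutes in 5×, one wash in 1×, and 15 minutes in 4% paraformaldehyde before ordinary staining.

I'll accept the preparation if the haze is gone, TGN46 looks undisturbed and untransfected cells are blank, and I'll show extracted and unextracted cells side by side.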